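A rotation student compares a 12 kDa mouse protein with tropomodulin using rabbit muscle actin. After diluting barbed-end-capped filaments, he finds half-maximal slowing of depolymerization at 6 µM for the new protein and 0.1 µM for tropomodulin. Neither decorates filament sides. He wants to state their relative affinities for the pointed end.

**1. Has he shown sixtyfold weaker binding?**

No. He measured retention of subunits. Excluding new ones sometimes takes under a hundredth as much capper, which could reverse his ranking.

**2. What should he do next?**

He should grow capped seeds in 2 µM pyrene-labeled actin, titrating each protein from low nanomolar to micromolar, and fit control-normalized initial slopes for the midpoint. That gives an apparent Kd.

**3. Could he predict that value instead?**

He cannot. The discrepancy is known in only one family, and his protein might perform both jobs poorly.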